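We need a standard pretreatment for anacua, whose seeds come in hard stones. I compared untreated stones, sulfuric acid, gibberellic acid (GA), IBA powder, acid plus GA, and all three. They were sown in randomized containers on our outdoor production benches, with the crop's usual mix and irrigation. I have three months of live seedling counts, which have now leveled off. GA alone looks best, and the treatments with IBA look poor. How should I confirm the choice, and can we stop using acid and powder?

The usual approach is to adopt the screen's winner and drop the other steps, and its weakness is that a ranking from closed dishes may not survive in soil. Dishes keep hormone against the stone, whereas watering may leach it away. GA alone can then disappoint in the nursery, while a combination that looked poor succeeds.

Your stones, however, were sown in production containers with your normal mix and irrigation, and the full combination was among them. Whatever drainage does to these treatments is already in your counts. You can go ahead and pick the winner in the ordinary way.

1. Tabulate the stones sown and the stones that gave a live seedling for each container. Count a stone once even if it produced several shoots, and keep the failures in the denominator.
2. Use the final counts. Three months, with emergence at a plateau, is long enough for this decision.
3. Fit a binomial model with treatment as the predictor. Include bench if you blocked by it, and allow for variation between containers if each held several stones.
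4. Estimate each treatment's success rate with a confidence interval. Compare GA with untreated seed to confirm that the soak helps.
5. Compare GA directly with acid plus GA and with all three. If the intervals exclude any gain worth the extra labor and acid handling, drop both acid and powder. If they are too wide to tell, sow with GA and keep a small group of the closest rival alongside.
6. Write the protocol with exactly the GA concentration, soaking time and drying procedure that you tested.
7. Calculate the stones to sow as the plants required divided by the GA success rate, using the lower confidence limit if a shortfall would be costly.

Provided the analysis bears out what you see, make GA alone your standard. You do not need another round of testing before sowing.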